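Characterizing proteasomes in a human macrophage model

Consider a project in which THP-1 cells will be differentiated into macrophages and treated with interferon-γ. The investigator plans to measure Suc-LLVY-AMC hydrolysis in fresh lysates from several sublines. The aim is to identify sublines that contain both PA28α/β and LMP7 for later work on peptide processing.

A hydrolysis rate sums the work of every active particle in a sample, and it can look normal when a component is missing. In gradient fractions from mouse bone marrow macrophages, constitutive loss of PA28α/β makes little difference, even though PA28 is a potent activator of purified cores. Elsewhere its loss is visible, as in the reduced activity probe labeling of intact mouse splenocytes. Which pattern applies to fresh lysates of interferon-treated human macrophages has yet to be determined.

LMP7 loss decreases hydrolysis in the mouse gradient fractions without depleting cores. Laboratories nevertheless reach different results, with other preparations showing similar or much higher rates. Purified human immunoproteasomes and standard cores can also have comparable baseline activity. The assay must therefore be tested in the material at hand.

First, grow parental, PA28α/β-knockout and LMP7-knockout cells beside the sublines, giving all of them the same differentiation and interferon treatment.

Second, immunoblot every lysate for both proteins. This provides the main evidence of their presence and also verifies the controls.

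Third, measure hydrolysis in those controls at equal protein loads, using the lysis procedure intended for the project. Repeat the comparison with independently grown cultures.

Fourth, examine core abundance and assembly, because PA28 in a lysate is not necessarily docked. A sensible starting point is a native gel probed for the core subunit α4, the 19S subunit Rpt6 and PA28β. Free PA28 should resolve from the PA28 that accompanies α4. Hybrids carrying both caps are expected near 19S-20S particles, and the PA28 knockout lane exposes nonspecific PA28β bands.

Finally, treat the two proteins individually. A knockout that overlaps the parental line leaves the blot as the test for that protein. A repeatable shift either way allows preliminary screening by hydrolysis. Carry forward only sublines in which blotting confirms both proteins.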